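A pollution analyst would naturally assume that copper, used to remove sulfur from extracts, destroys sensitive pesticides. Fine powder does degrade them. Coarse, activated, well-rinsed granules preserve them well in solvent, probably because less metal is exposed.

A geneticist would likewise expect few edits from a repair template matching DNA kilobases from the cut. The parasite Plasmodium knowlesi yields many among survivors, probably because unrepaired cells die. Each prediction clings to the class that supplied it.

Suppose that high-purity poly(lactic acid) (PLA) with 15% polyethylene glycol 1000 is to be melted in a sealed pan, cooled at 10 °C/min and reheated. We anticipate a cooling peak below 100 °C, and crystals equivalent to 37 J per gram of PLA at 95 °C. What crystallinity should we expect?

Here too the standard rule comes from a different class and will reproduce that class's behaviour. Neat PLA, like the powder or the familiar organisms, supplies the expectation: α′ crystals below 100 °C. Their enthalpy, 81 J/g, gives about 46%, which is too high.

Expect about 35%. Diffraction establishes that this blend cools into α, worth 106 J/g at 95 °C. Reheating may still show α′ converting just before melting, but that α′ grows inconspicuously on the way up. Neither signal identifies the cooled form. Calculate cooling with the α enthalpy, keep that fraction fixed during reheating, and divide only the extra heat by the α′ enthalpy, evaluating both at each temperature.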